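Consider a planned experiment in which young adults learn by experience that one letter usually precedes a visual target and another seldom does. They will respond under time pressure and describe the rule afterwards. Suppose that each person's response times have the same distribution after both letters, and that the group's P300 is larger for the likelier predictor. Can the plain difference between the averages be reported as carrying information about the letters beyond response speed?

Each letter's average is Σ w(t)A(t), where w(t) is the share of trials at response time t and A(t) is their mean amplitude. When the letters have different weights, speed alone can produce a difference, since fast trials can carry larger P300s. Labs' findings on this differ, so unequal weights call for checking by matching trials. Here each person's weights are identical, giving:

Difference = Σ w(t)[A_high(t) − A_low(t)].

Every term compares the letters at equal speed, so the data are already effectively matched. Use all the trials and report the plain difference as intended.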